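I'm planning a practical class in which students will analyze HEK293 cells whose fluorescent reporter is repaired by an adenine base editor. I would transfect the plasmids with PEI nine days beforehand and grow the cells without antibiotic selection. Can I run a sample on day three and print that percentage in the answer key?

Leave that number blank for now. After transient prime editing, unselected HEK293 reporter cultures lose a considerable part of their edited share beyond day three, especially with PEI, even though the repair is inherited and harmless to growth. The size of any loss with your base editor isn't established, so don't count on stability.

Use the gentler TransIT-LT1, which reduces that loss in prime editing. Read replicates on days three and nine, treating a drop beyond their scatter as an early overestimate. Fill in the key from the class-day reading.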